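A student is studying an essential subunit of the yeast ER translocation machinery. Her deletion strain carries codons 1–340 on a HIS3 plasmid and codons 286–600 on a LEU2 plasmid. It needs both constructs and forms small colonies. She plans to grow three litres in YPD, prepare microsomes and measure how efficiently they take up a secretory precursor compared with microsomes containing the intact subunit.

Replace YPD with synthetic medium lacking histidine and leucine at every stage.

**1. Why does viability not suffice?**
The shared codons could recombine into an intact gene, making one plasmid unnecessary. Faster revertants would then mask the translocation defect.

**2. Can the last overnight culture be an exception?**
No. Full-length protein may return within one unselected night, although evidence for that speed is slim.

**3. How should she verify her microsomes?**
Recombinants might retain both markers, so she should immunoblot for both fragments beside the intact control and reject preparations containing full-length protein.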